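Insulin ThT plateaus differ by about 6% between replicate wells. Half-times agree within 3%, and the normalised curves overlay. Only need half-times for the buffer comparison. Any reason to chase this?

No, a 6% spread in plateau is normal for ThT. The final signal varies with small differences in volume, fibril clumping and where the aggregates settle relative to the beam. Half-times within 3% and overlaying normalised curves show that the kinetics are reproducible.

Go ahead with the comparison, normalising each well to its own baseline and plateau and reading the time at 50%. Put all the buffers on the same plate and repeat with about three fresh insulin solutions, since variation between days usually exceeds that between wells. Plateaus may differ more between buffers, because pH and salt affect ThT binding, but that alone won't invalidate your half-times.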